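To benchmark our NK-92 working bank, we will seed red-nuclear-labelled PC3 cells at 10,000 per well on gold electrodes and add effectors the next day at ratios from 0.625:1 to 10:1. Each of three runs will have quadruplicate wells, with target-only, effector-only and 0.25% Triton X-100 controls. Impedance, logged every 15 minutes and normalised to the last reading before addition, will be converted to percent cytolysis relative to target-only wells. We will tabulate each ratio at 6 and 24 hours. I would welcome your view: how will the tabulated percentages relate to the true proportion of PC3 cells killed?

The signal starts with PC3 cells spread on the gold, where their membranes obstruct current. After a lethal NK hit, a cell retracts, loses membrane integrity and usually detaches, all of which remove its contribution. Debris left behind contributes little, and your Triton wells define that floor. NK-92 cells settle but attach poorly, so they should add only a small signal, which your effector-only wells let you subtract.

The main place where signal and death could separate is cell shape. A living cell that rounds up is counted as partly lost, while a dying cell that is still spread is counted as present. To spoil the benchmark, a substantial share of the targets would have to loosen and stay alive. With NK-92 attacking a well-attached line, sustained loss of attachment is mostly part of dying, so I would expect mainly a difference in timing. At 6 hours, impedance may run somewhat ahead of a membrane-permeability dye or the loss of red nuclei, with the gap narrowing by 24 hours.

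The last step is the calculation. Normalisation removes seeding differences, but the target-only wells keep growing, so the deficit includes the offspring that killed cells would have produced. This matters little at 6 hours and more at 24, particularly at low ratios where killing and regrowth overlap. It is the usual meaning of control-relative cytolysis and is consistent between runs with similar growth.

Your percentages should therefore be a good approximation to the proportion of viable PC3 cells lost relative to untreated wells, rising with ratio and time and possibly saturating at the top ratios by 24 hours. They are suitable for benchmarking the bank as planned, although they are not an exact tally of deaths. If your plates permit imaging, red nuclear counts should show the same ordering and broadly similar 24-hour values.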